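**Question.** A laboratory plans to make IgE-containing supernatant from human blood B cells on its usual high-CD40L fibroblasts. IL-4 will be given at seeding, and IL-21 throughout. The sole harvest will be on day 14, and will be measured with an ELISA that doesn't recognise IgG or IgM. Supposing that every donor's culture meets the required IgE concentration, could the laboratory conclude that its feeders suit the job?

**Model answer.** Cross-reaction with more abundant antibodies is the obvious objection, but the assay's specificity removes it.

A subtler issue is that one powerful stimulus is being used with a second, and signals given together sometimes interfere. IL-4 with high CD40L can reduce first-week survival and expansion, and IgE appears later than on low-expressing feeders. This makes strong feeders a poor choice when the product is live cells or antibody collected at about a week.

Here, however, the product is secreted IgE on day 14. By days 11–14, cultures on high CD40L match or exceed those on low CD40L for IgE, so the early lag gives no reason to change lines. The measurement also tests exactly what is wanted, on the day that it is wanted. The conclusion is sound, and the laboratory should keep its feeders and harvest as planned.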